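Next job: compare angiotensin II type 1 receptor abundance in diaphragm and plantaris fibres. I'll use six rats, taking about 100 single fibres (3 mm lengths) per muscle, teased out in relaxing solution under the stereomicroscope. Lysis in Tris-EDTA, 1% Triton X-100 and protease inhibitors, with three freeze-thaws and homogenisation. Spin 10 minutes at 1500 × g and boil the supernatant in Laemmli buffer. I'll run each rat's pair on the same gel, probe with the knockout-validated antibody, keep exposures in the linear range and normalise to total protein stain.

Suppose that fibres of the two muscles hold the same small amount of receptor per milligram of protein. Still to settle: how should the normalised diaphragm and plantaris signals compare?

The receptor entering the tube comes from the fibres and anything attached to them. Teasing removes most larger vessels, including their receptor-rich smooth muscle, but leaves satellite cells and some capillary fragments, probably more in diaphragm. If receptor-rich passengers supply roughly 0.1% of the protein at a hundred times the fibre concentration, they add about 10% to the band. Doubling that in diaphragm shifts the ratio by only about 10%. A large difference would require much heavier carryover or greater enrichment, which vascular and satellite cell markers could help assess.

Triton and homogenisation should release most of the receptor, and small membrane fragments also remain suspended at 1500 × g. Most myofibrillar protein pellets, so the stain measures extracted protein rather than whole-fibre protein. This enriches the receptor in both samples, and the extracted fraction should differ only modestly between these muscles.

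Boiling can aggregate this seven-transmembrane protein and weaken its band. The proportional loss should be similar in both samples, so it threatens detection more than the ratio. Warming at 37 °C in Laemmli buffer is safer.

The normalised diaphragm and plantaris signals should therefore be about equal, with both bands faint. A difference of roughly 10 to 20% could arise from preparation and should not be read as a difference between the fibres.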